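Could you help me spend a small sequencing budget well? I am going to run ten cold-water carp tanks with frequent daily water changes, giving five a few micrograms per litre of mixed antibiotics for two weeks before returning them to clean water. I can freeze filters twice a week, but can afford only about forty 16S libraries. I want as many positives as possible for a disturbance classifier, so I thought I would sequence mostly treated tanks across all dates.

Spend the forty libraries on all ten tanks at four dates: baseline, mid-exposure, the end of exposure and one week into washout. Leave the rest frozen.

Extra treated dates will not all supply clear positives. At your dose, the shift can take the whole two weeks to stand out, and a week of clean water cuts the variation explained by treatment by about two thirds. Calling those control-like samples positive risks making the classifier flag untreated water.

For each date, equalise read depth and ask whether treated-to-control Bray–Curtis distances exceed control-to-control distances. Check the affected taxa too, because some stay depleted after the overall shift fades.

I would first try labels drawn from that comparison, storing dosing history separately. Mark early samples uncertain. Call washout water "recovering" if divergence or depletion remains, and "no detectable disturbance" otherwise. Set the rules on training tanks, and compare false alarms against history labels on held-out tanks at matched end-of-exposure sensitivity.

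Begin training with confirmed end-of-exposure water as your only positives.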